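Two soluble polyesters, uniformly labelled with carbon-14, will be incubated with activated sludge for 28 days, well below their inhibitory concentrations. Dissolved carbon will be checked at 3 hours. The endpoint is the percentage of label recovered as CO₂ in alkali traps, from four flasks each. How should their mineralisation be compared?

Model answer. Poisoning of the sludge is the obvious worry, but the doses are too low.

The design resembles tests in which a pooled total is assigned to one process and so exaggerates it. Pelleted Gag protein, for instance, can overstate assembly of non-infectious virus-like particles, probably because membrane debris sediments too. Similarly, dissolved carbon loss can overstate polymer biodegradation, probably through fragments sorbing after the 3-hour check.

That error requires an endpoint that counts stuck material as degraded. Here the endpoint is labelled CO₂, and a sorbed fragment adds nothing to the trap.

The usual analysis therefore stands. Sum each flask's background-corrected trap counts, divide by its dose, and treat flasks as replicates. Report the difference in mean mineralisation with its confidence interval.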